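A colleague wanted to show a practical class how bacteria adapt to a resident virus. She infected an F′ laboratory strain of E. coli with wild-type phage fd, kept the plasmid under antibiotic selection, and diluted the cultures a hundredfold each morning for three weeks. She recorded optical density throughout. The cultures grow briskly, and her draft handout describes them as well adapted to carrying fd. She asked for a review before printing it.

The handout needs evidence that fd is still there. Unselected filamentous phages can vanish during passaging while their former hosts keep growing quickly. Spot cell-free filtrate from each culture on a susceptible ancestral lawn, and check negative cultures by PCR. Next time, make about 1% of the cells at every transfer uninfected ancestor, freshly grown from frozen stock, in controls too. This can maintain the related M13, probably by allowing new infections. For fd, try several fractions, including zero, and keep the lowest that retains phage.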